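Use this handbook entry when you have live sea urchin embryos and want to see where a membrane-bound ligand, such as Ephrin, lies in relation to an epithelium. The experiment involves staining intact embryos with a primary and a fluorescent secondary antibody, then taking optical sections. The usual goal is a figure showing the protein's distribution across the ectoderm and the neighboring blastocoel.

The customary fixative is formaldehyde in seawater or a standard buffer, and it loses the structures bearing most of the Ephrin signal. These are cytonemes, basal actin projections up to 15 µm long and only 0.1–0.2 µm across. Cold methanol loses them too. You get no warning, because the expected cells still light up. Unless tissue identity is all you need, use PEM fixative as follows.

1. **Make the fixative fresh.** Start with 4% formaldehyde in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). This choice matters most. The buffer probably protects projections by binding calcium and steadying the cytoskeleton while crosslinks form.
2. **Rehearse on surplus embryos.** PEM and the timing below have worked in urchins, whereas the amounts and temperature are borrowed from general practice. Try it with and without 0.2% Triton X-100, alongside seawater formaldehyde. Stain with phalloidin and keep the version giving long basal threads and an intact blastocoel. A handsome DIC outline is insufficient.
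3. **Gather the live embryos and draw off the seawater.** Its roughly 10 mM calcium would use up the EGTA.
4. **Fix for 20 minutes at room temperature.** Use at least 20 volumes to dilute leftover seawater, and let the embryos sink.
5. **Rinse in PBS, block and stain.** Be gentle, because the threads are delicate. Confirm that co-stains work after PEM.
6. **Take confocal profiles of the ectoderm.** Find its base by DIC and include 15 µm or more of cavity to capture the tips.
7. **Verify the threads.** Those with ligand should contain actin, and ventral ones should lack Ephrin. Live Lifeact-GFP or membrane GFP imaging can show that fixation did not create them.

Compare brightness only within one fixation protocol. Retest for other ligands or species, since the evidence is qualitative and covers one of each. Ligand on a cytoneme does not prove that it signals from there.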